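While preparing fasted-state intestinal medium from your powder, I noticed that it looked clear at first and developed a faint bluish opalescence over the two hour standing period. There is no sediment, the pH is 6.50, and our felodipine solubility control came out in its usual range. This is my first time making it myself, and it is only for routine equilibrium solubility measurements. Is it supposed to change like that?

Yes, that's expected. Fasted-state medium commonly becomes slightly opalescent as the bile salt and lecithin settle into colloidal particles big enough to scatter a little light, and the two hour stand is there to let that happen. With no sediment, a pH of 6.50 and your felodipine control in range, the batch is good to use.

Keep it covered at room temperature and use it within 48 hours of preparation. For 24 hour solubility measurements, that means starting on the day you make it. Allow the same standing time for each batch, and check the pH again at the end of the measurement, since excess acidic or basic drug can shift it. You would only need to remake the medium if it turned properly milky, formed a sediment or smelled off before you added any drug.

The faint opalescence will remain after you filter or centrifuge your samples, so don't mistake it for undissolved drug. If you measure by UV, blank against the same batch treated in the same way.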